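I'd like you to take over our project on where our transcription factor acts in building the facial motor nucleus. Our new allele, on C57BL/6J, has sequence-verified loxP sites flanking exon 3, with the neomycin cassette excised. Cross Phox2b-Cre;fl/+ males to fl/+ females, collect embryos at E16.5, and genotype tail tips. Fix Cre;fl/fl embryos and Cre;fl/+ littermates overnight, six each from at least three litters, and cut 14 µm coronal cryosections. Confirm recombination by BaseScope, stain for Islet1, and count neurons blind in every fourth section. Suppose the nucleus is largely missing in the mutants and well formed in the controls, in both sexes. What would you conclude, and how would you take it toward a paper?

The tempting reading is that the factor is required within the Phox2b lineage, which includes facial motor neurons. Cre toxicity is an unlikely alternative because both groups carry the driver. Sampling every fourth section could not make a large nucleus disappear. Loss of Islet1 expression or failed migration could mimic missing neurons, so the phenotype is best described as loss of the normal Islet1-positive nucleus, without implying cell death.

The groups also differ in something besides conditional deletion. Mutants carry two engineered alleles in every tissue, whereas controls retain a wild-type copy everywhere. If a loxP insertion disrupts splicing or an intronic enhancer, fl/fl embryos could lack the nucleus without Cre, perhaps through a defect in neighboring tissue or earlier hindbrain patterning. Removing neomycin makes this less likely, but sequence verification does not establish normal function. The heterozygous parents would conceal a recessive defect, and BaseScope confirms deletion without showing that deletion caused the phenotype. This matters because the claim concerns where the factor acts.

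Germline recombination in the Cre-bearing fathers could also transmit a deleted allele. However, a standard assay with a primer inside the floxed segment would miss that allele, so some apparent fl/fl embryos could carry a null copy throughout the body. The existing tail DNA can settle this.

I would conclude that the gene is probably needed to form the nucleus, with its site of action still provisional, and add two checks before writing. First, count the nucleus in Cre-negative fl/fl embryos alongside wild-type littermates, each expected at one in eight from this cross. Second, test the tails for the deleted allele. If the Cre-negative homozygotes are normal and germline deletion is absent, I would be confident in publishing a requirement within the Phox2b lineage. If they share the defect, this allele cannot support that localization.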